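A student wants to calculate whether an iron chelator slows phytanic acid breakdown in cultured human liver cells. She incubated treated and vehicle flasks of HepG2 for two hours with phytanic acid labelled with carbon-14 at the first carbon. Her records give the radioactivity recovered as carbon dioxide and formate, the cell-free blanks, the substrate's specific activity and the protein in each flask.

These counts arise when α-oxidation removes the labelled carbon, which requires a hydroxylase imported into peroxisomes by PEX7. The IHH hepatocyte line lacks that receptor and starts out deficient. Her cells are HepG2, which import the enzyme, so vehicle flasks provide a valid baseline.

Each molecule oxidized releases one carbon. Dividing blank-corrected disintegrations per minute (dpm) by specific activity therefore gives the amount oxidized, and normalizing gives the rate:

Rate = (sample dpm − blank dpm) / (dpm per pmol × 2 hours × mg protein).

Fractional inhibition is 1 − (treated rate / vehicle rate).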